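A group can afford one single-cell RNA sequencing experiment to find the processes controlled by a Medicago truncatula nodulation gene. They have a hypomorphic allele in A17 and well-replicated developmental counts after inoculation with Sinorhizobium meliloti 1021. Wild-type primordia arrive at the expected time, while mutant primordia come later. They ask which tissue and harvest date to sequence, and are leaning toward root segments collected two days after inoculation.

The harvest should target the impaired stage, so consider what produces the observed lag. For strain s, write

mutant onset(s) = W(s) + A + I(s),

where W is wild-type onset, A is the mutant's lag with a highly compatible reference partner, and I is any additional lag specific to the mutant with strain s.

Subtracting the control leaves D(s) = A + I(s). Replication sharpens this sum without splitting it, and a normal W says nothing about I. Because 1021 is suboptimal on A17, I might amount to days, although supporting evidence is limited and the mechanism unknown.

Taking S. medicae WSM419 as the reference gives A = D(WSM419) and I(1021) = D(1021) − D(WSM419). The group should therefore grow both genotypes with each strain, concurrently and equally dosed, scoring threads near day 3 and primordia, white nodules and pink nodules near days 4, 10 and 18.

If early defects persist with both, young roots are worth sequencing. If they vanish with WSM419 but pink nodules remain scarce, the budget belongs with maturing WSM419 nodules, which a day-2 harvest would miss entirely.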